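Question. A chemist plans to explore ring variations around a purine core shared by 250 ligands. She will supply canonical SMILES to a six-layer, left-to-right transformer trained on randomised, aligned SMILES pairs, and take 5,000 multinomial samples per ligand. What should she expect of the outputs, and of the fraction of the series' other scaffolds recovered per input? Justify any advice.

Model answer. The portion meant to stay constant has no assured place in the input sequence. That matters because aligned examples tend to share their first tokens, which probably teaches a model to be conservative early and inventive late.

Canonical SMILES often open on a substituent, so many outputs are likely to keep that group and modify the purine. Recall should be low, perhaps around one scaffold in twenty, and may well understate what the model can do.

She should write the purine first, by shuffling the atom numbering and selecting one non-canonical string per ligand whose leading atoms match the core. Recall might then reach about a fifth. Forcing those opening tokens during decoding, without fixing a substituent or blocking a variable position, may bring it near a quarter. These sizes are thinly supported, so she should confirm the gain from core-first inputs on a subset.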